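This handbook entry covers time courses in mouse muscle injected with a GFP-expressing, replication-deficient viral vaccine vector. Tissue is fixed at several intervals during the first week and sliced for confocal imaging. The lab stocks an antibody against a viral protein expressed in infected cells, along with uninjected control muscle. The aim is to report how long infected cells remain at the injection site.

A quick tally of green cells could report clearance while antigen-filled cells remain. In fox tonsils, rabies vaccine GFP matches nucleoprotein on day 1, yet some strongly stained cells lack fluorescence thereafter. That evidence is limited and may not transfer to muscle, so compare markers before choosing one.

1. Stain viral antigen in far-red, with a nuclear dye, at every interval. Early agreement cannot validate later samples.
2. Set thresholds using uninjected and secondary-only controls, because background can pass for infection.
3. Sample systematically and locate foci by antigen, because searching for green skips nonfluorescent foci.
4. Score nucleated antigen-positive cells first and their GFP second, so the reporter cannot exclude a cell.
5. Inspect discordant cells. Antigen alone may be engulfed debris, while GFP alone may reflect autofluorescence or poor antibody penetration.
6. Calculate antigen-only cells / all antigen-positive cells per mouse. If this fraction rises with time, define infection by antigen, since requiring GFP would exaggerate the decline.
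7. Divide counts by the entire surveyed volume, because omitting empty fields inflates density. Remember that lingering antigen does not prove continuing viral activity.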